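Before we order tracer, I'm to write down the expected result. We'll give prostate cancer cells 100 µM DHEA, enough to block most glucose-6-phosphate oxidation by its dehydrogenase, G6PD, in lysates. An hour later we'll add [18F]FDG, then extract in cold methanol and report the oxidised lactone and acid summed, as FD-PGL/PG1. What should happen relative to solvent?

Lactone hydrolysis is the usual worry, but it only moves label between two species that we're adding together.

More troubling is that my forecast would leap from one substrate to its altered cousin, and from lysate to cell. A blocker can lose or reverse its apparent effect across that gap, perhaps through substrate-specific action, perhaps through changed supply or removal.

Reasoning alone won't give the direction, but DHEA is known to be capable of raising FD-PGL/PG1, as is G6PDi-1. If I promised a fall, we might blame a perfectly good drug stock.

I'll write "provisionally higher, with uptake perhaps doubled; other labs' results are mixed", because inhibition with glucose-6-phosphate doesn't settle even the direction for FDG. To check, I'll assay lysates on FDG-6-phosphate and glucose-6-phosphate, each at 30 mM, with and without DHEA. I'll also knock down G6PD and hexose-6-phosphate dehydrogenase separately, blotting at about 72 hours. I expect the first to lower the peak and the second to do little, and I'll assign the enzyme from those cultures.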